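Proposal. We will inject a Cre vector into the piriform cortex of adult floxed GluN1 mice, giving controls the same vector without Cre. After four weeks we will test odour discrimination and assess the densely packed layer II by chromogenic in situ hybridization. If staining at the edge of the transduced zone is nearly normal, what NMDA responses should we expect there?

Review. Injection damage would be most reviewers' objection, but the control vector accounts for it.

My concern is the reliance on a signal that can stay high while its source dwindles. Such signals conceal partial defects. Cold detergent, for instance, leaves a membrane protein undissolved whether its attachment to lipid rafts is strong or weak.

Here, colour from untouched neurons could cover for deleted ones, so you would overestimate surviving function and draw the affected zone too small. Normal discrimination would not exclude this.

Be prepared for a mixture of responsive and unresponsive cells. In CA1, on slender evidence, nearly normal staining and behaviour can coexist with about half the neurons lacking NMDA currents. Whether piriform cortex behaves likewise needs checking. Please record edge neurons near −77 mV in magnesium-free solution with glycine and GABA receptor blockers. Count those whose spontaneous events all vanish in 20 µM NBQX against those retaining slow events sensitive to 50 µM D-AP5, using several mice from each group.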